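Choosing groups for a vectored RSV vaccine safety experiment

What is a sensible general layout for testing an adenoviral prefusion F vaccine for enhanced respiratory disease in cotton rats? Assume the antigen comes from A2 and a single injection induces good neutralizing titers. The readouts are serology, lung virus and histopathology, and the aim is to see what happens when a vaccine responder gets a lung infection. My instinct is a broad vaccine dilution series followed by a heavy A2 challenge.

That layout will mostly give you protected responders and infected nonresponders, with almost nobody in between. Matched protection is close to all-or-none, and a heavier challenge tends to inflame everyone's alveoli without overcoming it.

You need borderline immunity plus a virus from the other subgroup. Either alone yields little.

Start with a pilot using two- to threefold vaccine dilutions, and find where about three in four animals develop binding or neutralizing antibodies. For Ad26, try 2×10⁵ to 6×10⁵ particles, weighted toward the low end. Those figures come from one vaccine and one B strain, so other vectors need their own calibration. Wait seven weeks, give an ordinary 10⁵ pfu of RSV B Wash 18537, and sample lungs five days afterward. Your main group size is the desired number of infected responders divided by their pilot proportion, plus a margin.

Analyze animals separately by antibody and infection status against formalin-inactivated, mock and previously infected controls, and verify that the positive control shows enhancement. Retain protective doses as well. Even reassuring findings cannot establish safety in infants.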